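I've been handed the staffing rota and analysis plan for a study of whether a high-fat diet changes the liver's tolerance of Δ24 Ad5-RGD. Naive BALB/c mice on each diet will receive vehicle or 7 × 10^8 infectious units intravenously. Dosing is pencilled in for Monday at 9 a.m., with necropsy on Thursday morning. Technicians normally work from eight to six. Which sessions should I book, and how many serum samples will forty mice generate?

Both answers depend on when the outcome is visible, and so far the working day is deciding that. Where one exposure starts two processes on different clocks, convenient sampling can catch one and miss the other entirely.

Incoming capsids probably drive an early enzyme rise by killing Kupffer cells, whereas later injury goes with viral gene expression in the liver. With this vector and strain, enzymes can be up at 12 hours and normal by 48–72. Our 12-hour point falls at 9 p.m., when nobody is in. Thursday's serum alone could suggest that diet makes no difference even if it worsens the early injury. Nor can I drop Thursday, since late injury varies among labs, can be severe, and might be different in a fatty liver.

I'll arrange cover for dosing at 8 p.m. on Monday, including observation for lethargy or prostration 10–30 minutes afterwards. A small bleed follows at 8 a.m. on Tuesday, and the terminal bleed at 8 a.m. on Thursday, 60 hours after dosing, with welfare checks throughout. That makes eighty samples for ALT, AST and LDH, with each time analysed against diet-matched vehicle controls. Before fixing the rota, I'll book a pilot on both diets at 6, 12, 24, 48 and 72 hours to check that my early and late bleeds are well placed.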